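How much does defeat in the laboratory say about defeat elsewhere? Targocil, which blocks export of a bacterial wall polymer, stops *Staphylococcus aureus* multiplying in broth. In human serum, the polymer can keep accumulating at doses far higher. Nobody knows why the drug falls short there.

Heartworm larvae kept in culture wriggle normally, yet are paralysed by a small fraction of the dose needed for larvae taken from animals, probably because they are stunted. Both organisms look easier to beat in a substitute environment, though they need not share a mechanism.

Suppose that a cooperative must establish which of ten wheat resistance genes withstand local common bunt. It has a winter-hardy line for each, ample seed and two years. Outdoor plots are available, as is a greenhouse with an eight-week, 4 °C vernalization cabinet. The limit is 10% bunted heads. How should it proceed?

The cabinet and greenhouse correspond to broth or culture, the wheat to the organism under attack, and bunt to the drug. Expect extra failures indoors, probably because extended cold undermines certain resistances. Genes respond unequally, so no single correction will rescue the scores.

The cooperative should apply its 10% limit only in the field. It should coat seed with 0.75 g of spores per 100 g and sow in two successive autumns, in soil at 5–10 °C, using checks and two randomized blocks of roughly 140 plants per plot. Repeated incidence above 10% there marks a gene as overcome, whereas indoor failure alone remains unconfirmed.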